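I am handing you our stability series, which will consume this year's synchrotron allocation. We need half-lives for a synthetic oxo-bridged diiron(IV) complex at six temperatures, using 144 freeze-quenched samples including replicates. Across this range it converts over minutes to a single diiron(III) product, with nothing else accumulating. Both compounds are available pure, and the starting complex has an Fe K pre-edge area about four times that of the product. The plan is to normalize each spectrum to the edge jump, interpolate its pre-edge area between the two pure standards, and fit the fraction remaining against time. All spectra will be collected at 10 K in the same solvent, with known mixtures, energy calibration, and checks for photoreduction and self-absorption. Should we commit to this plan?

Everything in this series rests on pre-edge area being linear in the fraction of starting complex. Pre-edge intensity depends strongly on geometry and metal-oxo bonding, so it is not generally a linear measure of oxidation state. Here, however, each sample is a mixture of two fixed species whose absorptions add. Both contain two irons, and edge-jump normalization puts them on the same per-iron scale. With the product's area set to one, the mixture's area is one plus three times the fraction remaining, and half conversion falls at 2.5. The stronger absorber introduces no bias.

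A mixed-valent intermediate or a second product would break that relation, but nothing else accumulates across the range. Temperature-dependent spectra are no obstacle either, because every sample is measured at 10 K in the same solvent. Background subtraction could introduce some curvature as the rising edge shifts with oxidation state, and the known mixtures already test for exactly that.

Precision also looks adequate. An assumed 5% area error at half conversion is about 0.125 on a span of three, or four percentage points in the fraction remaining. There are 24 samples per temperature, enough for eight times in triplicate. Spread over a few half-lives, those should determine each half-life to roughly 10% and reveal any gross departure from exponential decay.

Reaction during quenching would matter if freezing competed with conversion. Even a two-second freeze against a one-minute half-life loses only about 2% of the remaining complex, and a consistent delay mainly shifts the fitted amplitude. Thermal decay at 10 K should be negligible.

The beam itself is a more credible risk, since high-valent iron can be photoreduced even when frozen, mimicking decay. Self-absorption could also distort the pre-edge relative to the edge jump. Both are explicitly checked in the plan, as is energy calibration, so neither exposes a gap in the design.

The interpolation is physically justified, the contrast is ample, and the chemistry is slow enough to trap. Confidence is high, and the allocation should be committed to the plan as written.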